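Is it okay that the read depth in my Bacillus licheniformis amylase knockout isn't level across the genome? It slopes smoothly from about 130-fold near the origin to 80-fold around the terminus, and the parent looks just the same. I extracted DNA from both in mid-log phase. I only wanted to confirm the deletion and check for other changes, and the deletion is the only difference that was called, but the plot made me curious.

Yes, that is normal for DNA from mid-log cells. Replication starts at the origin and runs in both directions towards the terminus, so a growing population contains more copies of the sequences near the origin. Your ratio of about 1.6 is quite ordinary for growing Bacillus, and the matching slope in the parent shows that it has nothing to do with the knockout.

It doesn't weaken your check, either. Even 80-fold is ample for calling point mutations and small indels, and a large duplication or deletion would appear as an abrupt step in depth. With the intended deletion as the only difference called, you can go ahead and use the strain without resequencing.

If you ever want a flatter plot, for example to measure copy number, extract DNA from early stationary phase cells, when most have finished replicating.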